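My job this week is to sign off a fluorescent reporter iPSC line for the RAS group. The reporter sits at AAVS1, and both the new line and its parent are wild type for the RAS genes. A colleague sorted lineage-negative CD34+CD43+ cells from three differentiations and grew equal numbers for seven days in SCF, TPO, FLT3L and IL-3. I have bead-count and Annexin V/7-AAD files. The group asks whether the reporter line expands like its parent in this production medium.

These counts arise from a week of division and death, followed by sampling an unknown fraction of each tube. The beads tell me that fraction, and equal seeding lets me compare the final yields directly.

Does the cocktail complicate things? It would if I were asking whether heterozygous KRAS(G13C) confers an advantage. Those progenitors survive and cycle better than wild type in SCF plus FLT3L, but give fewer cells with IL-3, even while the survivors carry more BCL-xL. Not every lab finds the same pattern, so anyone making that comparison should check with and without IL-3.

My two lines both have wild-type RAS, however. There is no mutant effect for IL-3 to reverse, and the group wants to know about the very medium that was used. I can do the usual comparison.

First, I'll agree with the group how large a difference would matter, before opening the files.

Second, I'll gate beads and viable single cells consistently, checking that reporter fluorescence is properly compensated.

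Third, I'll calculate each well's yield as viable events × beads added / bead events, and divide by the number seeded to get fold expansion.

Fourth, I'll average replicate wells and take the reporter-to-parent ratio within each differentiation. That gives me three independent values, which I'll summarize on the log scale with a confidence interval.

Fifth, I'll compare the Annexin V/7-AAD profiles, leaving dying cells inside the scatter gate, to see whether death is consistent with the counts.

If the interval lies within our agreed margin, I'll approve the line for expansion in this medium. If it is too wide to decide, I'll ask for more differentiations. If the reporter line clearly falls outside the margin, I'll ask for another clone. None of these decisions requires extra cytokine conditions.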